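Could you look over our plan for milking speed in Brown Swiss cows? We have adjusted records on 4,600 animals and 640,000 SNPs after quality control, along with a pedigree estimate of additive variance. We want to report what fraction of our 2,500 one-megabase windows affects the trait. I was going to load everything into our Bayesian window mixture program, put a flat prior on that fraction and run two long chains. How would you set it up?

Estimate the fraction, P, on about 50,000 evenly spaced SNPs with one common effect variance, then fix it when you fit the whole panel.

You have roughly 140 SNPs per cow. At that ratio your planned run could include nearly every window, probably because each offers enough markers to fit noise. Both chains could agree on the inflated answer. Giving windows their own variances is no cure: a window can then be silenced by exclusion or by a tiny variance, so P stays near its start. Thinning is reasonable because removing markers does not move the causal loci.

1. Keep your 2,500 windows and retain about every thirteenth SNP, aiming for even physical spacing.
2. Within an included window containing m SNPs, give each an inclusion probability of min(1, k/m), with k = 10.
3. Set the common variance's prior mean to Va/(H × P₀ × 2,500 × k). Va is your additive variance, H is mean heterozygosity and P₀ is the chain's starting value.
4. Start chains at 0.04 and 0.4. At each iteration, with w windows included, draw P from Beta(1 + w, 2,501 − w).
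5. Distrust an estimate that tracks its start or approaches one. Also simulate traits with known P on your cows' genotypes. If you cannot recover it, thin further or present a range of assumed values.
6. Fix P at the pilot's posterior mean and restore all SNPs in the same windows. Use k = 2 and recalculate the variance prior. Window-specific variances are now usable.
7. Rerun at both of the pilot's credible limits. If you later narrow the windows, keep P times the window count roughly constant.

Make time for step 5. Support comes from limited simulations of common variants, with the stages tested separately. Recovery is untested for real traits, rare variants and major genes, and your sampler may behave differently.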